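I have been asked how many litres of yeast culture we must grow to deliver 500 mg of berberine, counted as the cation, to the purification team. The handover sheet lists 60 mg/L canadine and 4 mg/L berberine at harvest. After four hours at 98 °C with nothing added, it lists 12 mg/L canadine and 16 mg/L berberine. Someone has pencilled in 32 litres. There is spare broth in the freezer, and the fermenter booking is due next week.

The pencilled volume comes from dividing 500 by 16, so it assumes that berberine had finished forming. I doubt that. About 48 mg/L of canadine went away and only 12 mg/L of berberine appeared. Canadine disappears at the start of a four-electron conversion, so the difference may be sitting in slowly reacting intermediates. A day and a half of heat can give around four times the product, which would transform this booking.

First, I will assay the thawed broth for its own baseline canadine, S0, and berberine, P0. My calibration must reach 0.99 × S0 + P0, about 63 mg/L on the sheet's figures.

Next, I will put triplicate capped aliquots with matching headspace at 98 °C for each of 4, 12, 24, 36 and 48 hours. After converting to molar units, I will tabulate the fraction consumed, 1 − S/S0, the net yield, (P − P0)/S0, and the gap, S0 − S − (P − P0).

The number I really need is berberine once it has levelled off. I will accept it when samples half a day apart agree within replicate error. If it is still climbing, I keep heating, and I do not yet budget the gap as waste. Since the intermediates are only inferred, I will also see whether late berberine gains outstrip canadine losses, and perhaps look at m/z 338.

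Then the volume is 500 mg divided by the plateau concentration. A net yield of 80% would mean about 52 mg/L and ten litres. A yield of a third would mean about 24 mg/L and 21 litres. Both are plausible, so borrowing someone else's yield could leave us with half the order.

Finally, I will repeat the time course in the vessel we will use for bulk heating, because its aeration will differ. Until then, my volume stays provisional.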